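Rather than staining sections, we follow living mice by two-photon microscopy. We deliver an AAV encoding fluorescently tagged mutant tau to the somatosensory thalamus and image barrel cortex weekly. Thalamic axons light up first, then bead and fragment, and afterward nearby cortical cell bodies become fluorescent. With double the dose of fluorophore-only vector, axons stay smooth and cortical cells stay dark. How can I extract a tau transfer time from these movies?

The delay you see may be the time cortical cells need to express a vector they have just acquired. Fragmenting axons may shed AAV, and a microscope records the same fluorescence whether tau was imported or made on site. Treat this as a front-running explanation. Your double-dose control does not weigh against it, because those axons never broke apart.

Image a new cohort receiving the damaging tau dose plus a separate reporter vector of another color. Compare it with reporter alone at equal total particles, and with tau alone at damaging and axon-sparing doses. Hold capsid, promoter and imaging schedule constant, and confirm thalamic survival as a percentage of the uninjected side.

If cortical cells gain the second color only when axons fragment, do not fit a tau transfer time. If they gain only tau, with the reporter readily detectable, transfer becomes more credible.

Shedding has not been shown directly, so finish with in situ hybridization for transgene RNA and a vector genome assay on isolated cortical neurons. Fit transfer kinetics only if tau-positive cells lack both.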